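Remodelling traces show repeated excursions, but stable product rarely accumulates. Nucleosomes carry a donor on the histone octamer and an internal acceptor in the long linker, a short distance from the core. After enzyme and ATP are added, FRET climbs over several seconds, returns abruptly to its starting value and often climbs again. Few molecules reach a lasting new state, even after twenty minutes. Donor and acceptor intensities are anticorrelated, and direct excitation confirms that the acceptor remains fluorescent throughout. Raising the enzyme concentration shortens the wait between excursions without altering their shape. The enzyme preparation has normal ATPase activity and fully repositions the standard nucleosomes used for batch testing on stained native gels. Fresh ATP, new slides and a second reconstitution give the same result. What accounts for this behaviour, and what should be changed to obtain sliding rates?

The likeliest cause is that the internal acceptor obstructs sliding. The remodeller draws the long linker into the nucleosome, raising FRET, until the dye reaches a contact it cannot pass, plausibly in the tightly wrapped core. The attempt then aborts and the DNA returns. More enzyme starts more attempts, and the standard nucleosomes work because they lack the obstacle.

Not every dye position or remodeller behaves this way, so check by running the native gel assay on the imaging construct with and without the acceptor, keeping the sequence and octamer identical.

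1. If only the acceptor-labelled version slides poorly, move the dye to the end of the short, exiting DNA, so it travels away from the core and FRET falls. If you need an internal label, use amino-C6-dT on the exiting DNA, avoiding backbone insertions.
2. If both fail, try unlabelled octamer, then the standard DNA. Move the donor or match the standard sequence and linker length accordingly.
3. If both slide equally well, suspect the surface or genuine back-and-forth movement. Lengthen the tether, and wash out ATP to see whether shifted positions persist.

Also record traces with enzyme but no ATP, and with enzyme and AMP-PNP, because binding alone can shift linker DNA and give smaller rises that also reset. Compare peak heights and reset frequencies, and attribute only the excess over these controls to ATP hydrolysis.

With the repaired construct, measure the wait before movement separately from the duration of the FRET change, and calibrate FRET against nucleosomes with known exit lengths to obtain base pairs per second. The present rises may include binding and stalling, so do not report them as sliding rates.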